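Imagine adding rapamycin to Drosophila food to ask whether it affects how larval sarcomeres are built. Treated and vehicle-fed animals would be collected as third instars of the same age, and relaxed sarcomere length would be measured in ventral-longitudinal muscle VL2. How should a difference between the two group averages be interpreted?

A quick comparison could mistake stunted growth for altered sarcomere assembly. Sarcomere length correlates with larval size, very likely within this instar too. With slope m against fibre length, a mean fibre-length gap D contributes about mD, so the observed difference is mD plus any further drug effect.

Labs' findings conflict, and food-induced size differences may behave differently, so estimate m in about 20 variously sized, identically mounted controls and check the trend in treated larvae. Unless mD is plainly negligible, match or adjust for fibre length, reporting raw results too because adjustment can hide real effects.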